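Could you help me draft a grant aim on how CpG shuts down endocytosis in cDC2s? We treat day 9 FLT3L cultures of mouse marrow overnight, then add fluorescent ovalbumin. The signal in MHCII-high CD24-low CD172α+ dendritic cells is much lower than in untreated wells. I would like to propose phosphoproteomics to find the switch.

Make the aim conditional on showing that uptake falls within a defined subset. Untreated, your gate may be roughly half CD115+ CX3CR1+ precursors of the DC lineage, which ingest far more antigen than cDC2s but prime poorly. Overnight CpG depletes them, so average fluorescence can drop without any switch inside cDC2s.

Repeat both conditions with CD115, CX3CR1 and CD83 added, staining chilled cells because CD115 is easily lost. Inside your live CD11c+ B220− MHCII-high CD24-low CD172α+ gate, identify functional cDC2s as CD115− CX3CR1− against fluorescence-minus-one controls. Separate CD83+ mature from CD83− immature cells, since CpG also increases the mature share. For these two subsets and the precursors, tabulate frequency and one-hour uptake at 37°C minus the 4°C background.

If uptake holds steady within subsets, write the aim around population change. If it falls within matched cDC2 subsets, propose phosphoproteomics on those sorted cells. Both effects may occur. Lysates of the whole gate would confound signalling with cell composition.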